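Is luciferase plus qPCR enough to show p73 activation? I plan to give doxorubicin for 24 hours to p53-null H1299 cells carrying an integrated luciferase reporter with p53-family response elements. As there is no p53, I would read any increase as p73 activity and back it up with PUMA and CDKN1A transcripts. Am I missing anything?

Light comes from transcription of the reporter, whatever causes it. Doxorubicin evicts histones and can activate such reporters without p53. Nucleosome loss might itself start transcription, so p73 doesn't get the credit by elimination, and your transcripts could share the problem. Experience varies among labs, so check in your cells. Compare parental and verified p73-knockout cells after 24 hours with vehicle and a fine doxorubicin titration, recording absolute and fold increases for both assays. Make the knockout first, and claim for p73 only the induction that its removal eliminates.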